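A hasty reader would decide that the protein's missing segment was only an address label. Deleting it prevents both entry to the nucleus and association with a partner there, and adding another label restores both. Yet the original can also contribute to that association, with the similar replacement possibly covering both jobs.

A normal result cannot show that a part is idle if something else may be doing its work.

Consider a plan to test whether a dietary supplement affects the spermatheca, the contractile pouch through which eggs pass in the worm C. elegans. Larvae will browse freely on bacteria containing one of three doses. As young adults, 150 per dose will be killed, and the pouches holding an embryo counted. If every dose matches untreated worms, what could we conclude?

We could say that embryos don't detectably accumulate there in moving worms. But the count records only whether the pouch is full, and a crawling animal keeps squeezing its own insides. Like the replacement label, that squeezing may cover for a lost function, so that a supplement which weakens the pouch is declared harmless. The explanation is untested, but limited evidence shows that a gene knockdown can leave the count normal while most embryos fail to pass in worms held still. A supplement might do likewise.

An added label can simply be omitted, whereas movement must be restrained. Before clearing the supplement, immobilize ten or so live worms per group on 5% agarose with tiny polystyrene beads. Film the first ovulation until the embryo exits or 30 minutes pass, and compare failures and timings with identically mounted controls, which should nearly always succeed. Since treated worms might just be sensitive to mounting, report any difference as a defect under immobilization.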